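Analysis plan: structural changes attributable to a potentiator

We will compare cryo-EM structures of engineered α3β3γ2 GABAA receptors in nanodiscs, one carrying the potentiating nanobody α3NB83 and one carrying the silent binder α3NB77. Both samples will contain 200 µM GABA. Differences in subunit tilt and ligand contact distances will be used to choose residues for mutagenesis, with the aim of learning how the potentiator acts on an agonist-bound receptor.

The natural first move is to form each nanobody complex, add GABA, and build two ligands in each model. With α3NB83, however, that order leaves one pocket closed without visible GABA, although the nanobody binds elsewhere. We could end up choosing mutations from distances to an unsupported ligand.

We will instead preincubate both samples with 200 µM GABA before adding 5 to 7 µM nanobody. We will identify all contacted subunits, including those with minor contacts, and inspect both pockets in each map at a contour that shows one ligand strongly. Loop C closure will not count as evidence of binding.

Is this certain to work? No, it cannot guarantee two resolved ligands in a new dataset, but GABA first does give density in both pockets under these conditions, and we expect it here. That holds whether the nanobody blocks entry, as seems likely, or leaves bound GABA poorly resolved. We do not expect an open gate, which stays closed in either order.

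Only sites with their own GABA density will enter the contact comparison.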